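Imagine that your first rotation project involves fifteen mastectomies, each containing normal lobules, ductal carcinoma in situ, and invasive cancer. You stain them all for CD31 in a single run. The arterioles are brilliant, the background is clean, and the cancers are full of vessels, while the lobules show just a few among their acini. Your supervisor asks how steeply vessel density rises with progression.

Those nearly empty lobules should catch your eye, because acini normally sit within a capillary network. Most of that network can be CD36-positive while showing neither CD31 nor von Willebrand factor. Your brilliant arterioles cannot tell you whether you detected it. Invasive cancer vessels mostly display CD31 and lack CD36, and in situ lesions have a mixture. Detection thus improves with progression, which looks like growth.

So put CD36 and CD31 in separate channels on one section, with no-primary controls. Outline lobular, interlobular, and lesion stroma. Discard adipocytes and plasma cells, using shape and vimentin staining, and treat pericytes as part of their vessel. Establish that CD36-only structures are capillaries by finding laminin sleeves, rows of red cells, and junctions with CD31-positive vessels. Now add the CD36-only, CD31-only, and double-positive vessels, and divide by each region's area.

Your normal baseline might as much as triple. That estimate is rough, and reports from different laboratories conflict, so score your slides both ways and see how much the slope changes.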